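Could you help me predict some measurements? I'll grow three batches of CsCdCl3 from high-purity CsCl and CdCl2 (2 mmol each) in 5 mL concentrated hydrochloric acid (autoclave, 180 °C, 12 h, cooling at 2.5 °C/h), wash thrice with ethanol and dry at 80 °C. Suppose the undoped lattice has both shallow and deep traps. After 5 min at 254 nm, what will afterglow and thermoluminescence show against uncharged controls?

I start with whether the lamp can fill the traps. Light at 254 nm carries about 4.9 eV, around the absorption edge of CsCdCl3, so it should generate carriers. The undoped lattice can emit through self-trapped excitons, so released carriers have a radiative route without an added activator. Trace manganese could alter the colour or brightness, but wouldn't remove the contrast with uncharged material.

Are my controls really empty, though? Drying at 80 °C may leave deep traps occupied, and inspection under UV would charge them. Ordinary room light lies well below the absorption edge, so it is unlikely to rival five minutes of deliberate charging. Splitting each batch and keeping both portions dark should leave only a small shared background.

I also wonder whether the charged portion differs through lamp warming or a glowing holder. Slight warming would drain some shallow traps without producing a lasting glow of its own. A bare metal holder, checked once after irradiation, should contribute very little. Heater radiation should cancel with matched masses and heating rates. None of these is likely to approach the sample signal.

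I therefore expect charged samples from all three batches to show a broad, probably yellow-orange afterglow that falls quickly and then develops a long tail, roughly over seconds to minutes or longer, while controls stay near baseline. Thermoluminescence should show a lower-temperature feature from shallow traps and a higher-temperature one from deep traps, possibly overlapping, with little beyond thermal background in controls. Waiting before heating should shrink the shallow feature first while the deep one persists, even after visible afterglow has gone, so I would use a short, fixed delay. A second heating without recharging should be nearly blank. Exact peak temperatures and lifetimes will need measuring, since they depend on trap depths and, for the peaks, heating rate.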